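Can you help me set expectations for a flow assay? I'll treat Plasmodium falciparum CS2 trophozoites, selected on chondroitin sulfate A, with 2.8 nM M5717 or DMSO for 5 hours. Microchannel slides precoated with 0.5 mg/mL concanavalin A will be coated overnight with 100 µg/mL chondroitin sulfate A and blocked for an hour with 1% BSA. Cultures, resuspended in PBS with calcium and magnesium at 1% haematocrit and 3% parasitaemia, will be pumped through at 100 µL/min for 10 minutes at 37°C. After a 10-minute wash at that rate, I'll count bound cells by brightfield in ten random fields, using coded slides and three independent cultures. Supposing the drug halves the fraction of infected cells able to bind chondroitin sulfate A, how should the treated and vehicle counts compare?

With this coating, I would expect the treated and vehicle counts to be much closer than the twofold difference you are looking for, and possibly indistinguishable.

My concern is attachment to the slide itself. BSA deals reasonably well with bare plastic, but concanavalin A is a lectin that binds red cell surface glycoproteins, and 0.5 mg/mL is a typical concentration for deliberately immobilising red cells. Neither BSA nor chondroitin sulfate A is a good ligand for its sugar-binding sites, so you cannot rely on either to block them. The calcium in your buffer also supports lectin activity.

At 3% parasitaemia, uninfected cells outnumber infected cells by about 32 to one. As a rough illustration, if they stuck only a tenth as efficiently as infected cells, every 100 cells perfused would give a relative count of 9.7 uninfected plus 3 infected. Halving the infected contribution would take the total from 12.7 to 11.2, a fall of only about 12%. Counting only pigmented cells would help, but infected cells that have lost chondroitin sulfate A binding can still be captured by the lectin.

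I would omit concanavalin A and adsorb chondroitin sulfate A directly onto suitable plastic. Confirm that uninfected cells and BSA-only channels give little binding, and that soluble chondroitin sulfate A competes it away. On that surface, treated counts should be about half the vehicle counts.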